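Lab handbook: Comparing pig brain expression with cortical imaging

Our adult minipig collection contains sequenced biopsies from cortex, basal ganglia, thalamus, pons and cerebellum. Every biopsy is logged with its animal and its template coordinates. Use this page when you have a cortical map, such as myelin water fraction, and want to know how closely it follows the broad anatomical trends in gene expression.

1. Load every biopsy, even for a cortical project. This is the crucial choice, because cortex is relatively homogeneous and other structures can expose axes that are faint within it.
2. Adjust for animal over the full collection. Structure-by-structure adjustment wipes out the useful contrasts.
3. Fit partial least squares, predicting standardized (|x|, y, z) from centered expression. Folding x pools the two sides, and using coordinates directs the fit toward spatial variation.
4. Cross-validate the component count, test on excluded animals, and refit on all biopsies. This guards against learning one pig's quirks.
5. Take the cortical scores now, interpolate by distance, and average within the imaging parcels, so that both measurements cover the same tissue.
6. Regress the map on all scores at once, as it may follow several axes.
7. Run spin tests and a position-only regression, because unrelated smooth maps often correlate.
8. Bootstrap the R² difference from a fit trained only on cortex. The rationale comes from limited human evidence, so the gain in pigs needs checking.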